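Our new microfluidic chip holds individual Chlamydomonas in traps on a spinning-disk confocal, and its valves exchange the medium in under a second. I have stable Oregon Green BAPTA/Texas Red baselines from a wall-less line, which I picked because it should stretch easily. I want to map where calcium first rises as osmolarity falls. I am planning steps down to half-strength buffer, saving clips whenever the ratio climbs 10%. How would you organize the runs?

Fill the traps with a walled wild type. Whatever the instrument, wall-less Chlamydomonas may give no hypo-osmotic spikes, even though they can outperform walled cells under salt stress. Support for this is still modest, so keep your line in neighbouring traps for comparison.

Program one abrupt step into deionized water with 50 µM CaCl₂, because half-strength buffer is too gentle. Save everything, since your trigger would discard most events. Detect rises above 3% spanning two consecutive frames at 3-5 frames per second, using buffer-to-buffer switches to measure false positives.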